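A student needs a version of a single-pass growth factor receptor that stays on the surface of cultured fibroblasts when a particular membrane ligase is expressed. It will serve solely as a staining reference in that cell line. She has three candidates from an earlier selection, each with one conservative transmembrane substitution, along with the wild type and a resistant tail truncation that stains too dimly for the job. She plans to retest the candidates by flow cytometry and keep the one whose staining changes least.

Question 1. Does she need to find out why the candidates resist before choosing one?

Answer. No. The reason for resistance matters when someone uses point mutants to argue that a ligase requires the native transmembrane sequence. A substitution can interfere even where the original side chain contributes nothing, so that argument calls for replacing the whole segment with a featureless helix such as polyvaline. This student only wants a staining reference. A mutant that obstructs the ligase serves her as well as one that has lost a contact, and her plan directly measures the property she needs.

Question 2. How should she carry out the comparison?

Answer. She should express each candidate, the wild type and the truncation in her fibroblasts, both with and without the ligase. She should then stain intact cells under identical conditions, including a receptor-negative sample, and record geometric mean fluorescence. For each construct she calculates susceptibility as 1 − (log P − log B)/(log M − log B). Here P is the signal with ligase, M is the signal without it, and B is the receptor-negative signal. A value near zero means that staining is unchanged, while a value near one means that it has fallen to background. The wild type confirms that the ligase is working, and the truncation shows what resistance looks like, provided it stains clearly above background. Independent repeats will show whether the ranking is stable.

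Question 3. Which candidate should she keep, and how should she describe it?

Answer. She should keep the one that scores consistently closest to zero while staining brightly, using the ligase level planned for her later experiments. She can describe it as a variant that resists downregulation by this ligase in these cells. Her measurements fully support that description, and she can start using the reference without building anything else.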